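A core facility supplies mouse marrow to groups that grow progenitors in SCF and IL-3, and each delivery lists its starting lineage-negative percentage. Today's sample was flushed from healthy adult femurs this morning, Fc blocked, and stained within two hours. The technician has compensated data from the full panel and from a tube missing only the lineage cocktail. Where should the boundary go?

A negative cell's signal is the sum of autofluorescence, spillover and any antibody that sticks nonspecifically. The tube missing the cocktail measures the first two terms, so it gives the right boundary when the third is small.

That third term grows when weeks in IL-3 produce abundant mast cells, which call for heparin and isotype gating. This marrow was collected this morning, and fresh marrow contains very few mast cells. Therefore place the boundary at the upper edge of the existing control, and report the percentage of live single cells below it.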